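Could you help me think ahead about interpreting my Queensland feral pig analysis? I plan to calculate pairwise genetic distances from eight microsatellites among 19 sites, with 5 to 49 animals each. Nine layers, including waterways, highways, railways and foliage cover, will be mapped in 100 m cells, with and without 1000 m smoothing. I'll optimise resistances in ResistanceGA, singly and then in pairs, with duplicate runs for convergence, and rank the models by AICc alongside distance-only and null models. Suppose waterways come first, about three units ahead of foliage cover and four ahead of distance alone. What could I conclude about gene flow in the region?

I picture a pig in the Queensland heat, resting in shade, moving to drink and wallow, then feeding along a creek after dark. Waterways could plausibly guide it, but it experiences water and foliage together, so those layers may describe much the same routes. Its genotype is unchanged by capture and records generations of breeding, so daily movements only count if they lead to offspring elsewhere.

Then I ask how much evidence separates the models. Nineteen sites give 171 distances, but each site enters 18 of them. Five pigs from one sounder, or descendants of animals moved by hunters, could make all 18 unusual. The mixed model allows for shared sites, but the optimiser can still tune resistance to fit a few odd locations. To erase a lead of three or four AICc units, the relative log-likelihood need only shift by about two. With eight loci and some very small samples, one or two sites could easily supply that. Duplicate runs would not reveal it, because both fit the same sites.

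I also weigh the search itself. Nine layers, two smoothing treatments and their pairings give many flexible models a chance to beat distance. AICc penalises each model's parameters, but not the number of models tried, so a four-unit win could readily arise without a regional landscape effect.

I would conclude that waterways are a candidate influence, but that this ranking does not show that they govern regional gene flow. The lead may well disappear on resampling, leaving distance as an adequate explanation. I would run ResistanceGA's bootstrap on about 75% of sites for 1,000 iterations, compare how often each model ranks first, and drop sites individually, ideally reoptimising. Only if waterways consistently beat distance and foliage, with a stable direction of effect, would I call them corridors or barriers.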